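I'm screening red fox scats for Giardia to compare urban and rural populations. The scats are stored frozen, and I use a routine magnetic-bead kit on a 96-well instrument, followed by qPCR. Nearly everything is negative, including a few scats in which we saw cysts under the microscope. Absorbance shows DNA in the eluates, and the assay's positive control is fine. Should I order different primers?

Check the extracts before changing primers. A bead kit can carry fecal inhibitors into the reaction, and a clean positive control cannot reveal them. With cat feces this can affect almost every extract, and a solvent wash before lysis recovers about three to four cycles. It sounds risky for the DNA, but the solvent dissolves lipids while DNA should mostly stay in the solids.

Split some scats, including the microscopy positives. Extract one portion as usual and treat the other as follows, using a fume hood and chloroform-resistant tubes.

1. Weigh 100 mg of homogenized scat.
2. Add 1 mL of chloroform:methanol, 2:1 by volume.
3. Shake vigorously for 30 seconds and vortex for 10 seconds.
4. Centrifuge at 2,000 rpm for 5 minutes, adjusting if the solids do not separate.
5. Remove both liquid phases to halogenated waste. Save every solid, including material at the interface.
6. Dry for 10 minutes at 40°C, or until the solvent is gone.
7. Put the solids through your normal kit protocol.

Next, add a fixed amount of a control DNA absent from the scats to reactions containing each extract or water. Calculate ΔCt = extract Ct − mean water Ct. Use water wells from the same run, since controls drift. Apparent recovery is about 100 × 2^(−ΔCt) percent. A ΔCt over 1 indicates inhibition, and over 3 indicates strong inhibition.

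Switch to washing if ΔCt drops and the known positives amplify at least as early. You need both checks because the spike cannot detect DNA lost in the wash. Then wash all scats regardless of consistency, and keep the spike. A substantial share may remain strongly inhibited and need dilution or repurification before you score them negative.

Don't skip the pilot. The support comes from cats on one platform, performance after freezing is not established, and the wash has not been compared with bead beating or inhibitor-removal buffers.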